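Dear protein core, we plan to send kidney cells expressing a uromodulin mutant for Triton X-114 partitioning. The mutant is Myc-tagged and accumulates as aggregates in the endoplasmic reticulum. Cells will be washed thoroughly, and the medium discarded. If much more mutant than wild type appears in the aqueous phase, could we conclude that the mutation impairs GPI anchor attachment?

Carry-over of shed uromodulin would be most people's concern, but your washes deal with that.

Our hesitation is that the two samples differ in packing, while the readout relies on access to one group. An obstructed group registers as missing, most often in the more obstructed sample. HIV envelope protein, for instance, can be plentiful yet barely stain when a sugar chain shields the antibody's site.

Here the detergent must reach the lipid. Aggregated prion mutants remain partly aqueous despite being anchored, probably because the lipid is enclosed. Your mutant may do likewise, so you could blame attachment for a difference in aggregation.

To find out, we would partition both lysates natively and after 45 minutes in 3 M guanidine. Hidden anchors should then carry the mutant into detergent. Confirmation requires cleavage by phospholipase (PIPLC), for which dilution to 0.5 M guanidine is insufficient. We would therefore separate at that concentration, remove the aqueous layer, and dilute the detergent layer twelvefold before digesting with and without enzyme.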